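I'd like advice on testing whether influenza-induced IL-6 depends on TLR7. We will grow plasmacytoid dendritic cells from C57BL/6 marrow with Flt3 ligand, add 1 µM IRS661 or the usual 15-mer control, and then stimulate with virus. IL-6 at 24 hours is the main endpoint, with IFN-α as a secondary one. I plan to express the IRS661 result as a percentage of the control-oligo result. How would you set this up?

I would change your denominator. At 1 µM, the 15-mer increases virus-induced IL-6, so your calculation would exaggerate TLR7 dependence. Even without virus, it elicits strong IL-6 and some IFN-α. Your secondary endpoint would not warn you, because virus-driven IFN-α stays nearly the same.

Start instead with an equimolar, fully phosphorothioated IRS661 scramble. It alters neither cytokine at 1 µM in virus-stimulated 129S7 cultures, although its neutrality in your strain, or without virus, has yet to be shown.

Before the main experiment, plate vehicle, 15-mer and scramble, each with and without virus, using both oligos at 1 µM. Read both cytokines at 24 hours. The scramble passes only if it neither raises nor lowers either one relative to the corresponding vehicle wells.

Should it stimulate, screen two new scrambles in the same layout. Should it inhibit, either replace it or lower both its dose and the IRS661 dose and test again. Calculate your percentages only against a control that has passed, and show the vehicle values beside them.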